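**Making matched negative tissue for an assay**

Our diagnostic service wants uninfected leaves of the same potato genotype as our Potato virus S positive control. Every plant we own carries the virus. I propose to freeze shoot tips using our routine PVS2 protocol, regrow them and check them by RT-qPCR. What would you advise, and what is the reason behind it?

Pretreat, because routine freezing leaves virus S behind. Without pretreatment, a 135-minute exposure occasionally gives a clean plant, but the evidence is sparse and at least 95% of tips are lost. Nobody is sure why it sometimes works. Extra stress may kill infected cells near the meristem, or merely select tips that would have emerged clean anyway.

My advice rests on outcomes: ribavirin followed by freezing leaves most regenerants clean. Give shoots 100 mg/L for four weeks, then freeze tips after 60 minutes in PVS2. Use only plants negative at three months and after three further greenhouse months.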